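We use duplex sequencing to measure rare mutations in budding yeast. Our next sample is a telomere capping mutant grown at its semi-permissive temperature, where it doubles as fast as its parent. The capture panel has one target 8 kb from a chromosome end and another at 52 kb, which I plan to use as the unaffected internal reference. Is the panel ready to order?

Add a reference well over 90 kb from both ends first. Despite normal doubling, a few cells can expose more than 70 kb as highly mutable single-stranded DNA, and those cells can supply most of your variants. Mutation at 52 kb could be about four times normal, so dividing by it would badly understate the effect. Keep that site as a test target, add one near 75 kb, and compare every target with the parent. This also checks the reach, since these distances come from just one allele and arm.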